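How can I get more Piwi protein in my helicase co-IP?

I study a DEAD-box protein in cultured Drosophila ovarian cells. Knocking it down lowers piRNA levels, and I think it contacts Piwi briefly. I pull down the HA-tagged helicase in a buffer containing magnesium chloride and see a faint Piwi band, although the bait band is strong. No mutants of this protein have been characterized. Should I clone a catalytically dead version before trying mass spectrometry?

Hold off on cloning and change your buffer first. Full-length wild type is the best starting bait.

The dead version people usually make is motif II E→Q, because it locks Vasa onto its partners. On your protein it could make that faint band fainter. A helicase with this change can still clamp RNA and yet lose affinity for its Argonaute, possibly because its conformation is altered. Nobody knows how often that happens.

Meanwhile, your current buffer supplies the magnesium needed for ATP turnover, which may be letting complexes come apart after lysis. Try this instead.

1. Make a base of 30 mM HEPES-KOH pH 7.3, 150 mM potassium acetate, 5 mM DTT, 0.1% NP-40 and protease inhibitors. Make sure your anti-HA beads can take that much DTT.
2. Split the cells three ways before lysing. Tube A gets base with 1 mM EDTA and no magnesium or ATP. Tube B gets base with 5 mM magnesium acetate. Tube C is B plus ATP or AMP-PNP. Treat untagged cells identically.
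3. Rotate the lysates with beads for an hour at 4°C, then give each three washes in its own buffer. Don't drop the EDTA from A's washes.
4. Probe for Piwi and HA, calculate Piwi divided by recovered HA, and favor the buffer where Piwi stands furthest above the untagged background.

A is your attempt to stall the enzyme. It has only modest support from blots in insect cells, so don't skip C. Some partners need nucleotide to bind, whereas others are pushed off by it. For the same reason, send both plus- and minus-nucleotide samples for mass spec.

Verify new hits with reverse IPs of the endogenous proteins and pull-downs using purified helicase. Keep magnesium in if you pursue metal-dependent complexes or assay activity. If you eventually make the mutant, switch only if its Piwi-to-bait ratio beats wild type's.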